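At a glance, yeast seem not to need mitochondrial division to keep damaged protein out of their daughters, since mutants unable to divide their mitochondria manage well. But those mutants fuse them into nets, which hold the clumps back. Stop fusion as well, and more clumps escape.

Similarly, removing the sorting protein AP-1 barely changes how fast cargo leaves a cell's Golgi apparatus. Tubules drawn along microtubules carry it out regardless, and the slowdown emerges once those tracks are dismantled. Each time, a detour makes the main road look unnecessary.

Now take a routine screen.

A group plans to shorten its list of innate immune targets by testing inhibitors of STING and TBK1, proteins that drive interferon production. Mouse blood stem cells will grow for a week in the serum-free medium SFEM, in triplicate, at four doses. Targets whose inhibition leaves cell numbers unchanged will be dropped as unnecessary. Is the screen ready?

It too closes one road and counts only arrivals. The possible detour comes from SFEM, which contains albumin and encourages cells to mature and release inflammatory cytokines. These probably explain why it hides stem cells' reliance on another interferon-linked activity, the redox function of APEX1. Whether STING and TBK1 are affected is unknown, but real requirements could be crossed off.

The screen needs another arm, since this medium can mask dependence on background interferon signalling even when the dose is raised. With no single detour to block, repeat each titration in low-inflammation medium made with 0.1% polyvinyl alcohol instead of albumin. Use the same donors, confirm that cytokines are lower, and keep any target whose inhibition reduces absolute stem cell numbers there.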